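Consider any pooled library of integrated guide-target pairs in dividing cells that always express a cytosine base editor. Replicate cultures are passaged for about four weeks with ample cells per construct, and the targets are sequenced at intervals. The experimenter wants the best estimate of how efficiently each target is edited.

Measured editing is approximately the share of cells with active editor multiplied by the edited fraction among them. Permanence protects only the second factor. If activity slows growth, the first shrinks at any coverage, so the product can decline, and replicates can disagree, from around week three. It follows that you should measure where the product levels off. Begin with days 10–17, a range established in only one cell line, and verify across your time points that editing is near its peak and that replicates and neighboring days agree. Then, within each replicate, divide summed edited reads by summed total reads over that period.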